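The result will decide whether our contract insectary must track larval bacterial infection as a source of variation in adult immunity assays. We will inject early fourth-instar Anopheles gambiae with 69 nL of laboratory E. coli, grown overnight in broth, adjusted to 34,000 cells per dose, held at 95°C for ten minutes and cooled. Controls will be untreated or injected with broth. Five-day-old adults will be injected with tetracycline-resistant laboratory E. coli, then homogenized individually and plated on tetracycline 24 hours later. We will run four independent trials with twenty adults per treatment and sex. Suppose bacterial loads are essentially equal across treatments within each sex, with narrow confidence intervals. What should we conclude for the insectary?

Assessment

Equal loads would show that this larval treatment left adult clearance unchanged. But was the treatment an infection? Ten minutes at 95°C kills E. coli, so the larvae receive a single dose of dead cells, while the insectary's question concerns living bacteria.

Could dead cells stand in adequately? They are a convenient trigger for short-term immune responses, because peptidoglycan survives heating and is still recognized. Here, though, the effect must last through the rest of the fourth instar, pupation and five days of adulthood, more than a week in all. Dead cells can be engulfed and degraded, after which signaling subsides. Live bacteria can multiply, keep shedding peptidoglycan, damage tissue and persist through metamorphosis. Any of those could leave adults with altered hemocyte numbers or antimicrobial activity. So equal loads are entirely compatible with live infection having a substantial effect, and no group in this design separates those possibilities.

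Might the injection wound mask a difference? If wounding primed the mosquitoes, the broth group would differ from the untreated group, and in this scenario it does not. Might resident bacteria blur the counts? Tetracycline should largely restrict growth to the challenge strain, and the killed cells cannot form colonies, so I can set that aside.

Could the study simply be too small? Four trials of twenty give eighty adults per treatment and sex, and narrow intervals would exclude a large effect. That precision, however, applies only to the exposure actually given.

I would conclude only that heat-killed E. coli, at this dose and stage, does not appreciably change adult bacterial load 24 hours after challenge. I am confident that dropping infection tracking on that basis would risk overlooking real variation. Before the insectary decides, add a group injected with the same dose of live, tetracycline-sensitive E. coli and challenge those adults identically. Until then, larval infection remains a possible source of variation.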